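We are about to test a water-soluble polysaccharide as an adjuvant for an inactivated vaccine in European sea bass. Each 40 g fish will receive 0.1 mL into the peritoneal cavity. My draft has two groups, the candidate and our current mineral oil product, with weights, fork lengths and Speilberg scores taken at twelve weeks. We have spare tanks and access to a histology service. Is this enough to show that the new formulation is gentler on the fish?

Your draft could show fewer adhesions while missing other harm. The Speilberg scale considers pigment only at grades 5–6 and does not measure fluid or microscopic lesions. Rainbow trout given aqueous vaccines can score low despite pigmented fat or fluid-filled abdomens, so check for both in bass.

1. Add uninjected, buffer-injected and antigen-only groups. Injection and antigen can each cause pigmentation, and you need to distinguish their effects from the adjuvant's. Keep the oil product as your benchmark.

2. Add a sampling at about three weeks. Swelling may be gone by week twelve, whereas pigment caused by oil may build up late.

3. Record distension in the intact fish. Cut along the belly, sparing the injection site, and enter free fluid and leftover vaccine as separate findings.

4. Assign the Speilberg grade, then two independent grades, one for pigmentation and one for adhesions: 0 for none, 1 for single, 2 for moderate and 3 for extensive. Examine the fat beneath the needle entry closely. This is the most important change, because pigment now counts even when nothing adheres.

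5. Whatever the fish looks like, fix the injection site with underlying fat, anterior kidney, spleen, liver and heart. Hematoxylin and eosin shows inflammation and necrosis, and martius scarlet blue shows fibrin in red. Fibrin inside vessels suggests thrombosis, but unvaccinated fish can have deposits too. Compare location and frequency with same-day controls.

6. Calculate condition factor as K = 100 × weight (g) / fork length (cm)³ and read it beside the necropsy record. Retained fluid can make a fish seem well fed.

7. Test each score across groups within each sampling by Kruskal–Wallis followed by Dunn's test. Give the number affected and examined for every finding.

These expectations rest on sparse trout evidence, and vaccine-induced thrombosis is unproven. Your two samplings will indicate whether bass behave similarly.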